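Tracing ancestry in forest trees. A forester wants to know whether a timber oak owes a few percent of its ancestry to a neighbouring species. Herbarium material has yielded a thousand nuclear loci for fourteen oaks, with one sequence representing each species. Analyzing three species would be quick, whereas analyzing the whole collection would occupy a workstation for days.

One sequence per oak and a contribution of only a few percent make this a case where decisive bpp support may depend on the analyst's choices. Vary two things: the species included and the other gene flow modelled. Start the fourteen-species analysis first, add triplets and sets of about five, and fit the larger sets with and without major events elsewhere. Accept introgression only when support persists, including in the full set. Treat disagreement as unresolved. How often verdicts shift is unknown, so make this comparison for each weak event.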